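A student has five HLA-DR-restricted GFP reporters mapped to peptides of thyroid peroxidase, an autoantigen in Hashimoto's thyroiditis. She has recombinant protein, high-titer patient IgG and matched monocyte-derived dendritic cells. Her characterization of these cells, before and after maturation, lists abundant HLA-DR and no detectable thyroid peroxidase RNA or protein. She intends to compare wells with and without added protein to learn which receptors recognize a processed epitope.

**Question 1. Are her unloaded dendritic cells a valid negative reference?**

Yes. That reference becomes unreliable when presenters express the target, as they do with a ubiquitous protein such as Ro60. They may then display the epitope before loading, so that an autoreactive receptor fires in both conditions and shows little fold change. Such cases call for blocking HLA on unloaded cells and comparing weaker presenters. Thyroid peroxidase is a tissue-restricted protein, and her cells do not express it. They have no copy of their own to present, so her planned comparison is appropriate.

**Question 2. How should she carry it out?**

She should preincubate the protein with patient IgG for one hour, using final concentrations of 2 µg/mL protein and 20 µg/mL IgG, and preserve that ratio in any titration. She then loads the dendritic cells during overnight LPS maturation and cultures 50,000 of them with 50,000 reporters for another night. Alongside the complexes and unloaded cells, she needs reporter alone, free protein, patient IgG alone, protein with healthy IgG, the mapped peptide and an irrelevant TCR. Anti-HLA-DR and its isotype, each at 10 µg/mL, will show whether a response depends on HLA. Dendritic cells are generally the most sensitive presenters, and they are sufficient here.

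**Question 3. How should she score the reporters?**

For each one, she compares percent GFP-positive cells in loaded and unloaded wells, using the ordinary fold change with a cutoff based on replicate variation and the irrelevant TCR. A rise that passes the cutoff and disappears with blockade indicates recognition of processed thyroid peroxidase. If a reporter has a low baseline and responds only to peptide, poor processing is a reasonable reading, provided that the same complexes activate another reporter. GFP that appears without any presenters points to tonic reporter activity. She can go ahead and select receptors by their rise over background.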